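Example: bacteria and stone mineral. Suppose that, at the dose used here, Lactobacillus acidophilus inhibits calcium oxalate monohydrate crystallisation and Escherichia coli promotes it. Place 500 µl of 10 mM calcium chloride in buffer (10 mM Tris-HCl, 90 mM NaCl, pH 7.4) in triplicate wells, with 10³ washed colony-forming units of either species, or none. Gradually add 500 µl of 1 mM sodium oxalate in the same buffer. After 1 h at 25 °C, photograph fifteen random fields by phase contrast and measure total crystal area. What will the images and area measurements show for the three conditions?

Were the areas to mislead me while the bacteria-free wells looked normal, I would first suspect that cells had been counted as crystals. But a thousand bacteria cover only a few thousand square micrometres in the whole well. The 0.5 µmol of oxalate can yield up to about 70 µg of monohydrate, covering roughly millions of square micrometres. The cells are around a thousandfold short of mattering, and they will hardly multiply in an hour in nutrient-free buffer.

I would next ask whether area faithfully follows crystallisation. Overlap within aggregates hides some area, and a switch to the dihydrate would change the area per unit mass. Either would have to be extensive to reverse the ranking. The final mixture of 5 mM calcium and 0.5 mM oxalate in this simple buffer should give mainly monohydrate, and dihydrate bipyramids would be recognisable in the photographs. With crystals covering roughly a few percent of a typical well floor, overlap should be limited. Clumping might understate promotion somewhat, but I see no reason for it to erase the effect.

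Given the stated effects at this dose, I expect total crystal area to be highest with E. coli, intermediate without bacteria, and lowest with L. acidophilus. The control should show scattered small, elongated hexagonal or prismatic monohydrate crystals, with some twins and clusters. The L. acidophilus wells should show fewer or smaller crystals, and the E. coli wells more or larger ones, possibly with more aggregates. Bacteria themselves will appear only occasionally in the fields. The size of the differences has to be measured, but their direction should reflect the real inhibition and promotion.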